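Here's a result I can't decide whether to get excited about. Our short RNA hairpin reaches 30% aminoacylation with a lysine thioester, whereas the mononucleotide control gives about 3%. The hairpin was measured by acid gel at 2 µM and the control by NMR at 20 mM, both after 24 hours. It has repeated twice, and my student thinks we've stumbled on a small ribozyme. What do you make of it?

I wouldn't call it a ribozyme yet. Ordinary RNA ends can charge that well, and your control is probably just unusually slow. A mononucleotide's dianionic phosphate can suppress acylation, likely by raising the diol's pKa, whereas RNA's singly charged phosphodiester has little effect. Your assays also differ, as does the donor excess.

1. Repeat the NMR control with the plain nucleoside alongside, since this suppression may not hold everywhere. If the nucleoside approaches the hairpin's yield, the gap needs no catalysis to explain it.

2. Compare the hairpin with a scrambled version and an unrelated duplex, keeping the same terminal bases and the duplex overhang matched. Run all at 2 µM with identical donor on one acid gel.

3. Sample at 1, 2, 4, 8 and 24 hours, since a higher final yield could simply reflect slower ester hydrolysis.

4. Confirm a terminal ester by checking that periodate pretreatment prevents the shift and mild base removes it. Unpaired internal 2′-hydroxyls can react too.

Get excited if the initial rate clearly beats both RNA controls and specific mutations abolish that advantage.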